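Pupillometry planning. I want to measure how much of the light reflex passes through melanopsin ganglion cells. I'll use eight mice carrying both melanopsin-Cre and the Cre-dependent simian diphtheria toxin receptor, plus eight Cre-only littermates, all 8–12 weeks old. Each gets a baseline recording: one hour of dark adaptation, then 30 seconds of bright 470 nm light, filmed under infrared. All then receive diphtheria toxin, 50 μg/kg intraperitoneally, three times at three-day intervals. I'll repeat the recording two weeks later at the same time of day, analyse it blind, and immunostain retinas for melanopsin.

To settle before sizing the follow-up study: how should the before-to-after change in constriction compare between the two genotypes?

Diphtheria toxin enters cells by binding membrane-bound HB-EGF, then kills them by stopping protein synthesis. The mouse protein is a very poor receptor, leaving ordinary mouse cells at least a thousandfold less sensitive than those carrying the simian version. Killing should therefore follow Cre expression. Because melanopsin ganglion cells also relay rod and cone signals to the olivary pretectal nucleus, removing them cuts essentially all routes into the reflex.

Could the toxin damage the retina without the engineered receptor? It would need appreciable uptake into resistant neurons, which is unlikely at three spaced doses of 50 μg/kg. The Cre-only littermates also receive identical injections and have their own baselines, so any general effect would be visible in them and accounted for in the comparison.

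The change should be much larger in the receptor-carrying mice. Both genotypes should constrict strongly at baseline. Two weeks after treatment, Cre-only mice should respond much as before, while receptor carriers should show markedly weaker, slower constriction, or almost none if ablation is nearly complete. Staining should show a matching loss of cells in carriers alone.

A few survivors can drive appreciable constriction in bright light, so the percentage lost is a lower bound on the share of the reflex these cells carry. For sizing the follow-up, use the between-genotype difference in each animal's change, and allow for greater scatter among carriers because ablation will vary.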